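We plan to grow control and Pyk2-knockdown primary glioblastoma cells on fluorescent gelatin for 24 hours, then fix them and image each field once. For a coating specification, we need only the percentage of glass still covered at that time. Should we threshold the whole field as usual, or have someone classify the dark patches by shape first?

Best answer: Bleaching from repeated exposure isn't a concern, since each field is imaged once. Your setup does recall a familiar trap, in which force shifts a film and the gap is read as chemical breakdown. Pyk2 knockdown can make these cells tear gelatin, probably through extra tension, so anyone measuring digestion has to score tears separately.

But that mistake arises only when you assign a cause to the gap. You want coverage, and glass is equally bare whether its gelatin was digested or dragged off. Tearing may well occur, and it belongs in your number. Threshold the whole field with one cutoff between bare glass and intact coating, and report the percentage still covered.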